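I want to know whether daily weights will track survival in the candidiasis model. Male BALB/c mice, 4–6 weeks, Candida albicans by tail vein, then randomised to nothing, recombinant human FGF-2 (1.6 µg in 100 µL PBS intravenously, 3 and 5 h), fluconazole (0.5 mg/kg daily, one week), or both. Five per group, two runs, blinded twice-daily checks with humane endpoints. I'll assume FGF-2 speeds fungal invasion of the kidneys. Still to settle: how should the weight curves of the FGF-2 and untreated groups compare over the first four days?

The FGF-2 group should lose weight earlier and more steeply than the untreated group, and reach humane endpoints sooner. Expect both to dip on day 1 with considerable overlap, then separate over days 2 to 3, with the FGF-2 mice lower through day 4. The size of the gap will depend on the inoculum.

The kidney is the main site of progressive infection after intravenous Candida. Faster invasion brings forward inflammation and renal impairment, so mice stop eating and drinking sooner. The same illness drives them to the endpoint, so early weight loss should track shorter survival.

Could the FGF-2 injections themselves make the mice ill enough to mimic this? They would have to cause days of wasting. Each dose is roughly 0.08 to 0.1 mg/kg, given only twice on day 0, and the protein leaves the circulation quickly. Any fall in blood pressure would be brief, 100 µL is a routine volume, and antibodies to the human protein would develop too late to matter. None of these plausibly produces a gap that is still widening days later.

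Weigh at the same time each day and plot each mouse as a percentage of its pre-infection weight, marking its endpoint weight so that removal of the sickest animals is not read as recovery. With ten mice per group across both runs, the overall trajectory should show the steeper FGF-2 decline more clearly than any single day.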